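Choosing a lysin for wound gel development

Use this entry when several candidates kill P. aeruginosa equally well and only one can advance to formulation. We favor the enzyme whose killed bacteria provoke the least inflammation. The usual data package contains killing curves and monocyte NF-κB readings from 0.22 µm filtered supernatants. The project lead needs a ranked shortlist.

1. Retest every candidate using unfiltered material. Membranes may retain lysin-bound aggregates, making an inflammatory candidate look like the winner.
2. Beforehand, plate 100 µL with the lysin neutralized and incubate at 37°C at least overnight. Accept only batches without growth, because survivors can kill monocytes.
3. Run each batch's filtrate alongside it only to gauge the loss. The effect is sparsely documented and may differ between enzymes.
4. Rank by unfiltered signal divided by vehicle signal at nontoxic dilutions, because a treated wound would encounter the aggregates too.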